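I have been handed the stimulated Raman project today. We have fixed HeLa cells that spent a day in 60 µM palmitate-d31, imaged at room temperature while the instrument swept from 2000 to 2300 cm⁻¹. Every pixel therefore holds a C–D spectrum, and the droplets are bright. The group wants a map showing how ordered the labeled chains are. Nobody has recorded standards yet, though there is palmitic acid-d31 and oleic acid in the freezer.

My standards must reach the state of these droplets, which are probably ordered, with a narrow band at low wavenumber. Those two acids won't do on any instrument: oleic-rich liquids are too disordered, and adding palmitic acid gives patchy spots. I'll mix the phospholipids DOPC and DPPC-d62 at DOPC/DPPC-d62 ratios of 0–8, record dried spots with our sweep settings, and fit each pixel to the interpolated series. I expect droplets near pure DPPC-d62. Since our instrument needs its own validation, I'll check overlays first and flag anything peaking below that endpoint as out of range.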